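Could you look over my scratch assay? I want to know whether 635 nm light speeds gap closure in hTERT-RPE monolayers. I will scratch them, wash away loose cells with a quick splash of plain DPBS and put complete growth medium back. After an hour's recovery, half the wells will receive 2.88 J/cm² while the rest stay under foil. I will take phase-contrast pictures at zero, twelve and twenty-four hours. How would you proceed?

Compare the fraction of each gap closed in lit and covered wells, keeping the same medium in both. Buffer fuel becomes a concern when these cells are illuminated in DPBS for DAF-FM readings, where the signal increases with pyruvate, holds steady without substrate and decreases with succinate. Your cells will be back in complete medium well before the lamp comes on, and you are measuring gap area without that dye. The quick wash therefore needs no supplement or fuel comparison. Photograph the same fields each time and run the assay as planned.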